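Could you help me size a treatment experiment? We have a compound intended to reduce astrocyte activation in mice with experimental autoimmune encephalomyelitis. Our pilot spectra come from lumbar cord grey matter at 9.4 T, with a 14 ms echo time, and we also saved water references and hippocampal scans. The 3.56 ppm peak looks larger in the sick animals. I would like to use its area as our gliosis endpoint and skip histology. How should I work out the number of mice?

In mouse lumbar grey matter, the 3.56 ppm peak appears to be mainly glycine, although brain convention assigns it to myo-inositol. Your increase is probably glycine, with a possible myo-inositol contribution. The compound could therefore reduce gliosis without shrinking the peak, and adding mice would not repair that endpoint.

Keep astrocyte and microglial staining as the primary outcome, then find out what spectroscopy can add.

1. Retain pilot scans with consistent grey matter placement and water linewidths no greater than about 28 Hz.
2. Use a sequence-matched basis containing both metabolites, fitting to 4.2 ppm to capture myo-inositol at 4.06 ppm. This is the essential change. The overlapping signals are only about 15 Hz apart, less than a typical cord linewidth, so integration cannot separate them.
3. Repeat the fit with glycine removed. Look for clearly poorer residuals at 3.45–3.65 ppm in cord, with little difference in hippocampus.
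4. Count the animals in each group with Cramér-Rao bounds of about 15% or less. Myo-inositol may mostly fail, leaving its change undetermined and making it unsuitable as an endpoint.
5. Test the assignment in phantoms and a few mice at an echo time near 30 ms. Scalar coupling suppresses myo-inositol, whereas glycine weakens but stays visible.
6. Establish that creatine is steady against water before using ratios.

For 80% power at a two-sided 5% significance level, you need roughly 16 × (SD/difference)² mice per group. Use the standard deviation of your staining measure and the smallest worthwhile treatment difference. Repeat for glycine/creatine as a secondary outcome, dividing that group size by the fraction of usable scans.

Describe glycine as reflecting altered amino acid metabolism accompanying neuroinflammation. The evidence covers one model and disease stage, so include adjuvant-only controls and check the assignment at your chosen time point.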